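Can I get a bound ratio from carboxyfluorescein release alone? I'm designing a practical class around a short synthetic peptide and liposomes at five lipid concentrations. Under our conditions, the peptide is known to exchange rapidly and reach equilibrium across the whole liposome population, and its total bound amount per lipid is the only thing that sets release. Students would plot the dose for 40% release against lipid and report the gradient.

Yes, that works for your peptide. The time to worry is when you lack assurance that release tracks only the amount bound. L18W-PGLa on anionic POPE:POPG vesicles is an example: its leakage and tryptophan partition coefficients differ by a factor of up to eight or so, and you would want to filter out the vesicles and measure free peptide before trusting either.

Your description supplies that assurance. With full exchange and a response governed by total loading, every tube at 40% release has the same bound ratio, x, and the same aqueous concentration, F. Adding up the peptide gives dose = x × lipid + F. The gradient is thus the actual bound ratio, and the intercept is the free peptide.

Have the students bracket 40% with several doses, use one reading time, and put both axes in the same units. If they also want the mole-fraction partition coefficient at that loading, they can multiply gradient over intercept by the water concentration, about 55.3 M, with the intercept in molar units. Run the class with release alone and report the gradient.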